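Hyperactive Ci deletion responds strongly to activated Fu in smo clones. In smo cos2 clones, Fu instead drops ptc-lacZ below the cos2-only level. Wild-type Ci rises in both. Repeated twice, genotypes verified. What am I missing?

Check whether the deletion also removes Fu sites, such as S218, S286/T294, S1230 or S1382. Without Cos2, activated Fu often inhibits Ci that lacks some of these, even a hyperactive deletion. Cos2 probably helps Fu work through the remaining sites, but the inhibition is unexplained. Confirm with alanine substitutions in full-length Ci, and use smo cos2 clones without Fu as the matched baseline. Kinase-dead Fu would show whether the drop requires phosphorylation.

You could also be overshooting. Very high Ci activity induces anterior Engrailed, which represses ci and ptc, and promotes Ci turnover through Rdx (Hib).

Stain for Engrailed and full-length Ci, using an antibody whose epitope survives the deletion, and score clones well inside the anterior compartment. Engrailed up and Ci down would support overshoot. Then weaken Fu expression by growing at 18°C, or knock down en and inv, and see whether ptc-lacZ recovers. If Ci falls without Engrailed, try rdx knockdown.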